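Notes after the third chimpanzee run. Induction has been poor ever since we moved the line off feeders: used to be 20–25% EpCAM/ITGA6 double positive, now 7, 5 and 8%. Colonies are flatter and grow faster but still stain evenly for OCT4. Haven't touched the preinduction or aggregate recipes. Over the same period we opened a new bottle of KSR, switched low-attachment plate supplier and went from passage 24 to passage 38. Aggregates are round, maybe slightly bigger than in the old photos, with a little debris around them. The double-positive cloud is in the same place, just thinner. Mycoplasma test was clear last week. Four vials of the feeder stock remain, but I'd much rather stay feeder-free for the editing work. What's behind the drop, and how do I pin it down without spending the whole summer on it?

My best bet is that feeder-free culture has shifted the cells into a less competent state. The timing and flatter colonies fit, and even OCT4 staining doesn't establish competence. The unmoved cloud argues against a staining problem.

Suspects, in order:

1. The starting state has changed, so the old preinduction misses the competence window. I'll retime it first, then try two or three passages with a WNT inhibitor such as 2 µM IWR-1 or XAV939, removed before preinduction.
2. A culture-adapted variant has taken over, which would also explain the faster growth. I'll send DNA for copy number analysis now, since karyotyping can miss small gains. An abnormal result means rederiving the feeder-free culture from early stock.
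3. The new KSR is a poor lot. If another lot rescues induction, I'll reserve a supply.
4. The plates or aggregate size are slightly off. This is least likely with round aggregates, and the old plates and a careful seeding count should settle it.

This week I'll run the current cells at half, normal and 1.5 times the usual preinduction length, in duplicate. At the normal time, I'll add one arm with another KSR lot and one with the old plates, borrowing if necessary. Starting density stays fixed, since faster growth may mean I've been inducing from more confluent cultures.

Meanwhile, I'll thaw one vial onto feeders and bank more before splitting it into feeder and feeder-free arms. After three passages, I'll induce both alongside the current line with identical reagents. If only the feeder arm reaches 20%, it's the culture system. If both thawed arms do, it's drift with passage. If everything is poor, it's a shared reagent, and I'll check the BMP4 as well as the KSR.

That should take four to five weeks. If feeder-free rescue fails, I can still edit early-passage cells feeder-free and return the clones to feeders for two or three passages before induction, testing that on unedited cells first.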